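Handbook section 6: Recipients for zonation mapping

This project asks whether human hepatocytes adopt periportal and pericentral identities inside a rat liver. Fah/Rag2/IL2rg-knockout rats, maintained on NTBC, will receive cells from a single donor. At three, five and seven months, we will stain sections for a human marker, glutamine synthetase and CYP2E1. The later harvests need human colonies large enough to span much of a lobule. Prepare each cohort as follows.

1. Plan NTBC changes by date. Withdrawing it until weight falls, as for mice, loses most recipients before the five-month harvest. Weight appears to reflect injury poorly in moribund rats, although this is only a qualitative observation.
2. Rehearse step 4 for two months in a few untransplanted rats, since the schedule may not carry over between lines. Weigh daily, measure ALT and AST after every phase, and set humane rescue criteria.
3. On day −14, inject retrorsine intraperitoneally at 30 mg/kg to suppress host hepatocyte division. Its individual effect on engraftment and survival is unknown.
4. From day −7, repeat seven days of 0.2 mg/L NTBC water and four days of 5 mg/L. This regimen keeps most recipients alive for five months. Never omit recovery, because median survival on the low dose alone is about three weeks.
5. On day 0, deliver 2.5 million hepatocytes intraportally. Expect successful grafts to occupy roughly 30% of the liver at the last harvest.

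Release human cells once the rehearsal produces injury without early rescue. If rescue is needed, cut the low-dose phase to five days.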